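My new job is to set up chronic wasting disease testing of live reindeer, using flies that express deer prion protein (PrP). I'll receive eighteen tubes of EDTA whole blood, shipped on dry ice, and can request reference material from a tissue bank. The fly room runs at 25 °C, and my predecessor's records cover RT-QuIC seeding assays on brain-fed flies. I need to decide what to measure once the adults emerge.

Everything I've inherited was worked out on a specimen that I won't be using. A method's success belongs to the sample and the readout together. With a new sample, the agent might fall below the detection limit or act differently, and I'd see silence that looked like health.

For these flies, that is what happens to seeding when blood replaces brain, although which explanation applies is unresolved. If I copied the old assay, I could pass infected reindeer. Rehearsing with brain-spiked blood might only reassure me falsely, since I'd still be detecting brain prions.

Infected blood does make PrP flies climb worse with age and die sooner, so those will be my measurements. The evidence comes from few donors, and I should check it for reindeer. I'll request frozen EDTA blood from several confirmed cases and uninfected animals, and run these, with buffer, in PrP and same-driver non-PrP flies. Each larval culture gets 250 microlitres of a 1:100 dilution. I'll test three groups of 15 mated, age-matched females repeatedly, and note deaths three times a week. The cases should steepen the climbing decline in PrP flies only. If they do, I'll judge the eighteen tubes by that pattern, and send positives for independent confirmation even when the fly heads show no seeding.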